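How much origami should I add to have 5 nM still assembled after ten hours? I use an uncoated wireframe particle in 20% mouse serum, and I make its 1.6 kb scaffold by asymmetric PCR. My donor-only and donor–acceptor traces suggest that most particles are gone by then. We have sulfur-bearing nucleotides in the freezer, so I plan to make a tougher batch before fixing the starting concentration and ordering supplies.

The natural first move is to use as much α-thio-dNTP as PCR tolerates and assume better survival. That could leave you underdosed. Folding is impaired around 35% and poor at 50%, where PCR still works, and extra staples are unlikely to help. Survival peaks around 15–20%.

Make the scaffold with 160 µM normal and 40 µM α-thio-dNTP for each of the four bases. Anneal as usual, and compare it with an unmodified batch by gel and microscopy. Lower the share if you see more loose scaffold.

Then repeat your serum traces, finishing with DNase. Calculate E = 1 − I_DA/I_D from the donor intensities with and without acceptor. The intact fraction is f = (E − E_digested)/(E_initial − E_digested), and your starting concentration is 5 nM/f.

Expect about half to survive, against a quarter without modification, so budget for roughly 10 nM instead of 20 nM. The optimum rests on one geometry, and FRET only reports on the region near the dyes, so measure f with your own particle and serum lot.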